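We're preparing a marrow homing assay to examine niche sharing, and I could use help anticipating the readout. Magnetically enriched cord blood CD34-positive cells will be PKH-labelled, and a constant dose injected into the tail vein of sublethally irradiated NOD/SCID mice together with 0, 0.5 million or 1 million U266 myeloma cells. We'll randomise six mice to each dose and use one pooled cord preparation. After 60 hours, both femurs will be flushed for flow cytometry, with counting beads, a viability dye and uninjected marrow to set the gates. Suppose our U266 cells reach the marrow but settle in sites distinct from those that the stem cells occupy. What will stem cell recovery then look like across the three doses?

Let's follow one CD34-positive cell. It is enriched, labelled, washed and held in a tube, then enters the tail vein and squeezes through the lung capillaries. Many of its neighbours are lost there or in the liver and spleen. Over the next few hours, our cell rolls along a marrow sinusoid, responds to CXCL12, grips through its integrins and crosses into the tissue.

Could U266 cells obstruct it along the way, even though their destinations differ? They share the lung passage and some of the same adhesion machinery, so we should ask whether that route saturates. A million cells is a modest load, only a small fraction reaches the marrow, and mouse marrow transplants routinely deliver several times that number without exhausting entry sites. With a well-dispersed suspension, we have little reason to expect a bottleneck.

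Our cell then sits in irradiated marrow for the remaining two days or so. Could myeloma secretions dislodge it from a distance? Established myeloma does remodel marrow, but that takes a substantial burden and usually weeks. Here we have sparse, slowly growing U266 cells, whose influence should be small beside the irradiation that every group shares.

Finally, we flush our cell out and ask whether we still recognise it. By 60 hours it has probably divided no more than once or twice, so it should remain PKH-bright. Some cells stay stuck near the bone, but that loss should be similar at every dose. Because we count with beads, additional unlabelled U266 cells cannot dilute the absolute number.

We should therefore expect essentially flat recovery across 0, 0.5 million and 1 million U266 cells. The number of viable PKH-positive cells in two femurs will be small, roughly a percent of the input or less, with scatter between mice but no systematic decline as the myeloma dose rises.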